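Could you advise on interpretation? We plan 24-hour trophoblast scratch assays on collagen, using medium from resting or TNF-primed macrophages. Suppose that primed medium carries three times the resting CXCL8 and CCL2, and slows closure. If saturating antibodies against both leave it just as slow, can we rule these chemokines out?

Your hypothesis concerns a surplus, but your intervention removes the whole supply. When cells need some of a signal and are hindered by a lot, abolishing it can swap one impairment for another, and the two look alike.

Here resting medium supplies the normal amount and primed medium the surplus. Saturation takes away both, so you could acquit the very chemokines responsible.

So no, you couldn't. Trophoblast migration probably needs baseline CXCL8 and CCL2 while being slowed by an excess, although the evidence is thin. Aim to remove only the excess. Test each antibody alone and both together at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL in the scratch assay, in both media, with isotype wells matched for total IgG. Look for the lowest dose that brings primed medium near the resting isotype wells without slowing closure in resting medium.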